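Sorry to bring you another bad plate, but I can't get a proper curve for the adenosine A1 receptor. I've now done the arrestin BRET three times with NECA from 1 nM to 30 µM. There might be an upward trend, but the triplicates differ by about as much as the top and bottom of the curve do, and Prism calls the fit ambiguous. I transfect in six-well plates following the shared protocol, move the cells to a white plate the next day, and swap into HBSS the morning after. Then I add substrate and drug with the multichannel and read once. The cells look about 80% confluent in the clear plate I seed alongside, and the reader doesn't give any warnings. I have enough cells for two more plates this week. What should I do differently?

My best bet is that a small response is buried in well-to-well noise. A1 recruits arrestin weakly, so a single read can easily miss it, and your NECA range is fine. Add substrate first, wait five minutes, take three baseline reads, then add NECA and read for 20 minutes. Subtract each well's own baseline, then the vehicle change.

Before that, check your old raw counts in both channels. Patchy counts suggest cells lost during the HBSS swap, which the clear plate won't show unless you wash it too. Poly-D-lysine coating and gentle pipetting should help. Uniformly low counts point to poor transfection or old substrate, so use fresh substrate and try one-second reads.

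Use plate one just for vehicle versus 10 µM NECA, with six wells each, comparing your usual donor:acceptor DNA ratio with one using threefold less donor. Try both with and without adenosine deaminase (1 U/mL for 30 minutes), which removes cell-derived adenosine that can raise the baseline but spares NECA. Include a strong recruiter, such as vasopressin V2 with its agonist. If that also fails, fix the reagents or reader settings first.

If A1 responds clearly, run the curve on plate two under the best condition. If only the control responds, use that plate to try GRK2 cotransfection. Should that stay flat, check surface expression and move to NanoBiT, or to G protein BRET if you only need receptor activation.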